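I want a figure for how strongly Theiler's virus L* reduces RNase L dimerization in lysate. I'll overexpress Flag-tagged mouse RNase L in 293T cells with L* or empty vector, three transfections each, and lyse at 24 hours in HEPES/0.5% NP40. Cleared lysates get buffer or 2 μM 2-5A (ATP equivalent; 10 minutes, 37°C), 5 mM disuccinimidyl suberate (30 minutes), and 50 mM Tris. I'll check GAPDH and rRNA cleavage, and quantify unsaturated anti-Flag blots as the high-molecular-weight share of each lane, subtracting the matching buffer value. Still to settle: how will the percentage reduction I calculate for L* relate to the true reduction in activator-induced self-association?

RNase L passes through extraction, activation, crosslinking and transfer before becoming a number. Material lost in the pellet is never measured, so the result applies to soluble RNase L, as intended for a lysate assay.

During crosslinking, some RNase L could become attached to bystanders. Those products should form similarly with buffer and with 2-5A, so subtraction largely removes them. To mislead, they would have to be abundant and activator-dependent, which is much less likely than capture of the closely apposed subunits of a real dimer. An adduct with the small L* protein would run near 100 kDa, well below the roughly 170 kDa dimer, and should be counted in the lane total only.

Some real dimers will escape crosslinking and run as monomers. However, a common capture efficiency cancels: true induced shares of 60% and 30%, captured at half efficiency, read as 30% and 15%, still a 50% reduction. L* is unlikely to consume enough of the 5 mM reagent to change that efficiency.

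Poorer transfer of large species cancels less exactly because it also alters the lane total. As a rough illustration, crosslinked shares of 30% and 15%, transferred half as well as monomer, give an apparent reduction of 54%, which is a modest error.

The calculated reduction, 100 × (1 − corrected L* share/corrected vector share), should therefore approximate the true reduction in induced self-association, even though the absolute shares are underestimates. It applies to this 2-5A concentration and these expression levels.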